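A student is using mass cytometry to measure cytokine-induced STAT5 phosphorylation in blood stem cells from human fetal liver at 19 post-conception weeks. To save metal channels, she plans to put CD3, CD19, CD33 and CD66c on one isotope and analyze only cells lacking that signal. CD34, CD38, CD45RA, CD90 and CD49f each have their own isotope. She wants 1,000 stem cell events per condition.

At this stage of liver development, CD66c and CD33 each label a large share of CD34+ cells, possibly most, whichever instrument reads the antibodies.

**Question 1. What could the shared isotope do to her experiment?**

It could exclude many stem cells and leave her measuring signaling in an unrepresentative remainder. The pooled signal would also conceal which antibody was responsible.

**Question 2. What should she run first?**

She should give each lineage antibody a separate metal, block Fc receptors and set boundaries with metal-minus-one controls on fetal cells. For each donor, she should gate CD34+CD38−CD45RA−CD90+CD49f+ events without lineage exclusion, then divide the marker-positive count by that gate's total. CD66c and CD33 can join the pool only if this loss is negligible.

**Question 3. Can she budget cells by assuming that CD66c removes a few percent?**

No. That figure belongs to postnatal marrow, and the limited fetal evidence supplies no substitute. She must measure her final gate's frequency among CD34+ cells, then start with 1,000/(frequency × viability × CD34 purity × recovery) cells per condition.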